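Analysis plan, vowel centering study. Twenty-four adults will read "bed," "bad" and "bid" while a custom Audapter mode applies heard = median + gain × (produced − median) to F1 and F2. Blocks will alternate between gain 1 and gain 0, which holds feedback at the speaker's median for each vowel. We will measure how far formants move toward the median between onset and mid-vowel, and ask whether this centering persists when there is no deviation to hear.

In this mode, gain 0 leaves about half the mid-vowel deviation, so persistent centering cannot establish independence from feedback. The residual may reflect real-time tracking and filtering errors or, in part, the offline measurement.

We will record microphone and headphone audio and track formants over 40–60% and 5–30% of each vowel. With each formant expressed as c = 1200 × log2(F / baseline median), trial distance is D = sqrt(c1² + c2²). For every speaker, gain and window, we will report R = mean heard D / mean produced D. We will analyze gain 0 as partial attenuation of the measured size.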